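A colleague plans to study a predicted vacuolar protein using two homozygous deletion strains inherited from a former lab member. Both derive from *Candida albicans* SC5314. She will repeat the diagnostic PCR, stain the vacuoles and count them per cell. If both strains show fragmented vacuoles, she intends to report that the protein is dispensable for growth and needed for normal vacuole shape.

The plan needs a genome comparison ahead of the microscopy. Repeating the PCR will show that the gene is gone, but will miss loss of heterozygosity (LOH) along its chromosome. In this lineage, *KSR1* deletion can yield only nulls with very large LOH. Whether her gene behaves similarly needs checking, because two affected strains could look identical without the deletion being responsible.

She should retrieve the immediate parent and genotype several of its heterozygous sites, next to the gene and down both arms, in all three strains. Unscreened controls edited by the same method belong in that panel. She should then sequence the parent and both nulls and plot alternate reads over total reads at parental heterozygous sites. Runs departing from 0.5 to 0 or 1 identify LOH, including short flanking tracts. Twice the mean depth of each 500-base window, divided by median nuclear depth, separates copy-neutral LOH from chromosome loss.

A null with large LOH should be reported as viable in that background, with a confounded phenotype. Imaging should wait for a strain with parental heterozygosity and no other suspect changes.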